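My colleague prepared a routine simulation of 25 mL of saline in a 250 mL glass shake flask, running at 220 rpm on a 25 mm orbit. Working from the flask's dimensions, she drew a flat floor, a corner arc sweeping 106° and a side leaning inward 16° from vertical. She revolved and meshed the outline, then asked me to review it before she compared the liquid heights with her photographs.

Check first that the arc's sweep equals 90° plus the cone angle. Hers does, since 90° + 16° = 106°, so the wall is tangent and needs no alteration. Trouble arises when an arc stops at 90° beneath a sloping side, where the resulting kink can drag the crest and tail down by over a centimetre and add a spurious shoulder. Her outline has no such corner. She should proceed with this mesh, extract the 0.5 liquid-fraction contour inside any film, and compare its leading edge, crest and tail with the photographs.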